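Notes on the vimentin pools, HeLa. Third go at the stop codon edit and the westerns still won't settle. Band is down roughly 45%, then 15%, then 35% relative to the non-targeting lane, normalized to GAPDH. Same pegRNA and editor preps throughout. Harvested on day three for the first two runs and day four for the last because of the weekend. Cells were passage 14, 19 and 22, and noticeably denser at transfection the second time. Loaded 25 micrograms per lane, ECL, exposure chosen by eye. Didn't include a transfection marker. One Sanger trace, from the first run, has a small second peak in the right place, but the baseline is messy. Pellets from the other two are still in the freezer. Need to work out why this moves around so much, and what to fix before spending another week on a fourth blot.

My best bet is variable transfection, especially in the denser second run, plus blot noise. I'll sequence before blotting again.

1. Amplicon sequence both frozen pellets, any first-run DNA and an unedited control, and take efficiency from the reads. If editing tracks the band loss, delivery is the likely problem. If editing is similar or very low, I'll suspect the blot first.
2. Standardize delivery with counted cells at about 70% confluence, similar passages and a GFP marker, sorting if needed.
3. Check linearity with 2 to 20 micrograms and total protein normalization, since GAPDH and vimentin may both saturate at 25.
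4. Always harvest on day seven, because existing vimentin needs time to clear.
5. If band loss still exceeds editing, run the same pegRNA with H840A nickase lacking reverse transcriptase. Targeting alone may temporarily lower protein, though that's uncertain for endogenous genes.

If editing stays low, I'll test other pegRNAs. If it's good, I'll count negative cells by immunofluorescence and clone.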